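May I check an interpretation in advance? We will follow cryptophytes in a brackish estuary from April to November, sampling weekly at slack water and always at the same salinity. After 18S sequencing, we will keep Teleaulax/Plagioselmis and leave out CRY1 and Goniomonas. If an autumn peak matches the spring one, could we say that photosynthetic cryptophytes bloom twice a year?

The first worry in an estuary is a changing mixture of river and sea water, which your fixed salinity largely removes.

I would look instead at the assumption that one identifier means one kind of cell in every season. As a community changes, newcomers may share it and be counted with the original population. In early chick retina, a traditional ganglion cell stain overcounts because other developing neurons temporarily take it too.

Your stain is the genus assignment. In fresh water, cryptophytes without chloroplasts apparently fall within photosynthetic genera and survive both your exclusions. That evidence is limited and may not extend to estuaries, but your second bloom could be heterotrophs.

Reads alone should be labelled as cryptophyte relative abundance, plastidic and aplastidic combined. For a photosynthetic curve, fix and filter cells on every date, run CARD-FISH with a general cryptophyte probe checked for your community, and score each positive cell for chloroplast autofluorescence. Plot the concentration of plastid-bearing cells, and report two blooms only if that series peaks twice.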